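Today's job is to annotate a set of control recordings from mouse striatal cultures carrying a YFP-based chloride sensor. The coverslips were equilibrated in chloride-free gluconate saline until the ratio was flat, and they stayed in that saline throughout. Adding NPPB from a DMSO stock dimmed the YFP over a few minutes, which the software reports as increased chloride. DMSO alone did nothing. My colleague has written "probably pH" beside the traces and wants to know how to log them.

I'll log the shift as a probable artifact and check it with a pH indicator, using the same dose, saline and timing on sister coverslips. Acid dims YFP just as chloride does, so my colleague's reading is the natural one.

When would I hesitate? In ordinary saline, a blocker can depolarize a neuron and pull chloride inward through pathways it hasn't closed, so an apparent increase can be real. That requires a supply of chloride outside the cell. These neurons were in chloride-free solution from beginning to end, and the drug stock added none. Whatever NPPB did to their voltage, there was no chloride to bring in. I have no reason to book the patch rig or arrange another ion substitution for this question.

The routine artifact checks will do. Alongside the pH run, I'll image NPPB on cells without the sensor and inspect the raw channels, since a colored compound can interfere optically. If pH falls in step with the dimming, I'll record acidification as the explanation. These shifts won't be converted into chloride concentrations.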